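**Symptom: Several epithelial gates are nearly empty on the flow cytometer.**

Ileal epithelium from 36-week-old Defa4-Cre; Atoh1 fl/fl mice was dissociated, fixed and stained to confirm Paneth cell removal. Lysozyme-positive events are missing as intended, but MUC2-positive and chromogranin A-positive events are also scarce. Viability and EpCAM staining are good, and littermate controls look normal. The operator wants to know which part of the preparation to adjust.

**Likely cause:** The cells were probably missing before dissociation. This cross can be Paneth-selective in young adults, yet older animals lose Atoh1-dependent lineages broadly in the small intestine. Colonic specification persists. Adjusting digestion on the assumption that a Paneth driver spares goblet and endocrine cells will not recover them.

**Checks:**

1. Run colon from the same mutant. Clear MUC2 and chromogranin A populations show that those stains work. Use control ileum for lysozyme, because colon normally has no Paneth cells.
2. Stain intact ileal sections for all three markers and count cells per crypt-villus unit. Depletion there rules out loss during dissociation as the sole explanation.
3. Evaluate DCLK1 on its own. Ileal tuft cells can develop without Atoh1, so their survival does not establish specificity.
4. Repeat at 6–10 weeks with matched controls. Onset is poorly defined, and the sparse evidence comes from mice overexpressing TNF.

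**Remedy:** If sections agree with the cytometer, record this cohort as having general small intestinal secretory cell loss. Move Paneth-specific experiments to young animals whose other lineages you have verified.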